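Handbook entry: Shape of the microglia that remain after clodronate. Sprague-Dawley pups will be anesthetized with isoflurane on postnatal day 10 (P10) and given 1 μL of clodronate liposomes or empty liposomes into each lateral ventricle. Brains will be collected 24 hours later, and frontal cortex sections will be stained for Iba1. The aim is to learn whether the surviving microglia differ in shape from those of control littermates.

1. Confirm the injection age, anesthetic and endpoint before assigning pups, because these decide whether empty liposomes are an adequate control. Given on P2 under cold anesthesia, empty liposomes lower the percentage of unbranched (amoeboid) microglia in frontal cortex a day later, relative to saline. A stress experiment at that age needs saline and uninjected groups under each rearing condition. This protocol uses P10 and isoflurane, where empty liposomes produce no detectable change in shape at 24 hours, so the usual two groups are enough.

2. Randomize pups to the two treatments within each litter, and balance the sexes. Littermates resemble one another, so treating whole litters alike would mix litter differences with the drug effect.

3. Inject 1 μL per hemisphere, keeping the injection rate, time under isoflurane and time away from the dam alike. Clodronate should be the only systematic difference between the groups.

4. Collect each brain 24 hours after its injection. Microglia change shape as pups mature, and depletion also develops over time, so uneven intervals would blur the comparison.

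5. Stain matched sections from both groups together, and code the slides. Faint staining can hide thin processes, and knowing the treatment can sway a borderline call.

6. For each pup, divide the number of unbranched microglia by the total scored and multiply by 100. Record this alongside any average branching measures, since averages can miss a shift in the unbranched share.

7. Compare treatments using one value per pup, and account for litter, because cells from one brain are not independent. Use the empty liposome group as the baseline, and report any clear difference as the effect of clodronate on the shape of the remaining population at 24 hours.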